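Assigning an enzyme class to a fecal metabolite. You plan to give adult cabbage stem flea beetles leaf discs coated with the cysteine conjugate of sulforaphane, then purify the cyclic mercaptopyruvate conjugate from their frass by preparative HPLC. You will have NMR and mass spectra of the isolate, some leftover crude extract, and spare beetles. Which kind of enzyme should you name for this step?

Name none yet, because this isolate does not establish transamination. A nitrogen-retaining 4-amino analogue partly becomes your compound during purification, to an unmeasured extent. Search crude extract by LC-MS, beside a precursor-free diet control, for [M−H]− 295.025, which precedes your 296.009 peak on reversed phase. Absence cannot exclude earlier conversion. If it appears, feed [¹³C₃,¹⁵N]cysteine conjugate: the analogue gains four daltons and your compound three, so separate them at m/z 299 by retention time. Try testing tissue extracts for keto acid or oxygen dependence. Keep both transamination and amino-group oxidation until an assay separates them.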